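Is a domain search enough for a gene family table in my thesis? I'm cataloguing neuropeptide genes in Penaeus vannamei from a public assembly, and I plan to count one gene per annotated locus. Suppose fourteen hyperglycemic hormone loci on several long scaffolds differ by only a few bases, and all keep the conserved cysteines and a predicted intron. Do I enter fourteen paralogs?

First find out what was repeated. This shrimp's genome contains near-identical copies of a large DNA virus carrying hormone-like genes, which seem to raise the family's tally. They too have open reading frames, conserved domains and predicted introns, so those features cannot establish ownership.

Align your scaffolds with one another, allowing for a shared block hundreds of kilobases long, and identify its contents by protein and profile searches. Wherever several viral genes surround a locus, such as DNA polymerase, capsid and envelope genes, enter it as virus-borne. Reserve the paralog column for loci in distinct host surroundings.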